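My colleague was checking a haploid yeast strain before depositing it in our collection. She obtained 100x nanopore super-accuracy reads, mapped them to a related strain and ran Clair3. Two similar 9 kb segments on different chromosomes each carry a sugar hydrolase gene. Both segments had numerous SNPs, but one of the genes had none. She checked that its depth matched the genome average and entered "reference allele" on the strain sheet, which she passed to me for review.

Most people would confirm this by running another caller and seeing whether it agrees. That offers little reassurance, because most callers stumble over the same alignment. When long duplicates carry dense variation, reads can land on the wrong segment and dilute a true allele until it goes uncalled. A two-way exchange preserves depth, and adjacent SNPs may still be called correctly.

I would change the entry to "no variants called; sequence unresolved" and ask for three checks. First, tabulate allele fractions along both segments, looking for mixtures well beyond those in single-copy DNA, especially bases matching the other segment. Second, try Medaka specifically, using the matching basecaller model. Support for its advantage is narrow and comes from bacteria, so its calls need the third and decisive check.

For that, select and count reads running well into chromosome-specific flanks, ideally at both ends, or assemble across each segment. Restore "reference allele" only if the resulting pileup is clean and its consensus matches. Lingering mixtures would suggest additional copies or an impure culture.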